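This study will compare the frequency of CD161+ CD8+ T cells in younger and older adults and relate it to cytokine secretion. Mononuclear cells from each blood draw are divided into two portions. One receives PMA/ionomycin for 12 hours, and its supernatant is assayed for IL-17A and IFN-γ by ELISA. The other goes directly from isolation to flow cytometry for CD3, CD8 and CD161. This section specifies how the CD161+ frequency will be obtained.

Stain CD161 on the surface before fixation, as usual. Apply the viability dye, block Fc receptors, and add the CD3, CD8 and CD161 antibodies together. Wash, acquire, and place the CD161 gate using a fluorescence-minus-one control. For each donor, divide the number of live CD161+ CD8+ T cells by the number of all live CD8+ T cells.

Staining order becomes a concern when the cells being phenotyped have themselves been strongly activated. Hours of PMA/ionomycin lower surface CD161, apparently through internalization, so a surface stain scores some positive cells as negative. Such samples call for adding clone DX12 after permeabilization, which recovers at least part of the signal.

Here, the cytometry portion is stained straight after isolation, and the stimulated portion supplies only supernatant. The cells being counted have had no stimulation in culture to remove their CD161. Permeabilizing them would add handling and possible background without a loss to correct.

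We will compare resting surface frequencies between age groups and correlate them with the ELISA concentrations. These correlations will not identify which cells secreted each cytokine.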